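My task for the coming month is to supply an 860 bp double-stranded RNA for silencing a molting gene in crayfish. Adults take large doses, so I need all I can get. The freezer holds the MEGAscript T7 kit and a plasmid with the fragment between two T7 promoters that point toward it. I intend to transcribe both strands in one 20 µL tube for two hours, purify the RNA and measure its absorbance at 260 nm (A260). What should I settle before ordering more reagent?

The customary choice is the plasmid I already have, but inward-facing promoters can waste much of a reaction. With the HiScribe T7 High Yield kit and targets of 120–1,500 bp, two outward-facing promoters, each reading its own target copy, give roughly three to seven times more duplex. If my kit behaves alike, I would be buying several times the reagent I need. Here is how I will find out.

1. I will order an insert that reads, from left to right: three terminators stopping leftward transcription (T7, rrnB T1, T7), the fragment, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the fragment again, and three terminators stopping rightward transcription. Both copies must have the same orientation, or I will make the same strand twice.
2. I will confirm that both copies survived cloning, then cut the plasmid in its backbone so that the terminators stay attached.
3. I will transcribe the old and new linear templates side by side, using 250 fmol of each per 20 µL for two hours at 37°C.
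4. Each tube will get 2 U of TURBO DNase for 20 minutes at 37°C, RNase T1 to trim single-stranded tails, and identical purification.
5. I will calculate micrograms of duplex as A260 × 46.52 × dilution factor × volume in mL. I will also compare the full-length bands on a native gel, since some targets give shorter duplexes with either template.

My bench mate will probably ask, "Can you count on that working with our kit?" No, I can't, because the advantage is not established for MEGAscript. I will run the small comparison before placing the reagent order, adopt the new template if it clearly wins on both absorbance and full-length product, and otherwise stay with the old one.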